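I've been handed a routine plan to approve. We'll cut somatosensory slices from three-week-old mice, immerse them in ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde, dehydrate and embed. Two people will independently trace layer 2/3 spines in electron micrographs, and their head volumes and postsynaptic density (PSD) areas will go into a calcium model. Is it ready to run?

What bothers me is that nothing connects the final dimensions to those before treatment. Soft material can contract as it is crosslinked and its water replaced, and two tracers would agree perfectly on the contracted outline. I remember that nuclei plunged into acid shrink despite being fixed. The mechanism there is unknown, but their contents end up looking too concentrated.

My calcium could suffer likewise. With this protocol, heads can lose around 45% of their volume, making a given influx appear about 1.8 times as effective. PSDs keep their size, so I can't simply enlarge everything.

I'll approve the plan once it calibrates the two separately. Other labs don't all see the effect, so we'll high-pressure freeze some tissue from each mouse within minutes of dissection, then compare head areas and PSD lengths in roughly 300 profiles per method. Until we have our own factors, I'll pencil in ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs.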